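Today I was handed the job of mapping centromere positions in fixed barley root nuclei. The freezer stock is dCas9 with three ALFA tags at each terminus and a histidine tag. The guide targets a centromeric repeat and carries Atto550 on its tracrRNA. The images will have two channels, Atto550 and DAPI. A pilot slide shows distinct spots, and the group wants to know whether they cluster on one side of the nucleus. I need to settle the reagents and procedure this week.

My first thought is whether three tags per end is enough. That matters when the light comes from an anti-ALFA minibody, a nanobody fused to rabbit Fc, and a fluorescent secondary. In that arrangement, six per end gives about twice the signal of three per end, while twelve per end labels worse and raises background.

But my spots are imaged through Atto550, and that dye is on the RNA. Nothing in this experiment detects ALFA. Each bound complex brings the same dye however many tags the protein carries, so recloning would buy me no light. I will use the freezer stock and do ordinary CRISPR-FISH.

1. I will anneal the crRNA to the labelled tracrRNA and assemble the guide with dCas9, keeping the mixture out of the light.
2. I will apply the complex to the fixed nuclei in a humid chamber under the pilot conditions. The DNA needs no denaturation.
3. I will include a slide with protein and labelled tracrRNA but no crRNA, to reveal any spots that do not depend on targeting.
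4. I will wash away unbound complex, post-fix and wash again, then dehydrate, air-dry and mount with DAPI.
5. I will collect stacks through whole nuclei at fixed settings, with no saturated pixels.
6. I will outline each nucleus from DAPI and locate the spots against the background inside that nucleus.
7. I will measure how far the mean spot position lies from the nuclear centre, and compare that with randomly placed spots in the same outline.

If some slides are faint, I will look at fixation, guide quality and complex concentration. Tag number would only become a brightness question if we later added anti-ALFA staining. For this map, the protein we have is suitable, and I can start tomorrow.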